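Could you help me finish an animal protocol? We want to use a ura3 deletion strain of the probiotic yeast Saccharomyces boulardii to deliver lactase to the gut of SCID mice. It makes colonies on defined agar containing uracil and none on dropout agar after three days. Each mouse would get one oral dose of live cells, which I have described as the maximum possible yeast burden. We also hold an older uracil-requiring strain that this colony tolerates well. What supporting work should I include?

The most useful addition is a measurement of the lowest uracil concentration that lets your yeast grow. Dropout agar reveals cells that have become independent of uracil. It cannot tell you whether dependent cells will multiply on small amounts from food, gut bacteria or tissue. If they do, the dose is no longer a ceiling.

Start in culture, with the older strain beside the new one throughout.

1. Wash both twice and incubate them briefly without uracil to run down internal stores.
2. Seed equal, low numbers into duplicate tubes of defined medium. Include a zero control and a doubling series of uracil, initially 0.25 to 512 µM.
3. Take viable counts at the start and daily for several days, since turbidity can miss a few slow divisions. Do this on three separate occasions.
4. Graph the increase against concentration. Identify where each strain first outgrows its unsupplemented control and where extra uracil stops helping. Extend the series if either point falls outside it.

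If the new yeast responds to a few micromolar or less, or to much less than the older one needs, write the protocol on the assumption that it replicates. If a fixed burden is essential, choose the carrier that is harder to rescue and verify it too.

I know of no established safe cutoff for this yeast, so follow with a small pilot at your real dose and route. Observe SCID and wild-type mice for four weeks or more under humane endpoints. Count yeast in faeces, gut contents and organs, continuing through the second week at least, and monitor serum cytokines because illness need not track burden.

Estimate net doublings as log2(total recovered/dose), remembering that shedding can conceal growth. Then streak isolates on both agars. Expansion with continued uracil dependence suggests the gut is feeding them, whereas growth on dropout agar calls for an identity check.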